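Electrode grids are meant to clock waves crossing the brain. Coarse ones overestimate the speed of complicated waves most, probably by averaging away local changes in direction. Two conditions can therefore swap ranks although both were recorded on the same grid.

I also read about games that score cooperation by near-simultaneous button presses. Partners who just react quickly win often, because hurried responses cluster in time whether or not anyone is coordinating. Both scores reward a trait that nobody meant to measure.

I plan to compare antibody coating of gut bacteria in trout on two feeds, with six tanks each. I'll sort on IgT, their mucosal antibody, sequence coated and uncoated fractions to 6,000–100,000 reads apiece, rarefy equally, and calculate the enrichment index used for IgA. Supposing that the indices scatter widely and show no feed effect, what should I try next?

My score compares partners that may have been sampled very unevenly. Like wave complexity or haste, that unevenness could move it independently of what I care about, perhaps enough to make me dismiss an effective feed.

For IgA, raw depth imbalance between fractions can affect the index even after equal rarefaction, for reasons still unclear. For IgT it's only a suspicion. I'll keep log2(coated reads / uncoated reads) from before rarefying, then plot and test the indices against it within each feed. A trend would support the suspicion. Before ordering more fish, I'll add that ratio as a covariate, still accounting for tank, and report both fits.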